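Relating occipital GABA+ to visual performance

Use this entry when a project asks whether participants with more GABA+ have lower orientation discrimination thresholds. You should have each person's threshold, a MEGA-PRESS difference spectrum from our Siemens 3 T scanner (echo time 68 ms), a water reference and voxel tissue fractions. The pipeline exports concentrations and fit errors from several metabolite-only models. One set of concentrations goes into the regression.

1. Choose the model before opening the thresholds, and do not rank by fit error. GABA can broaden over unmodelled macromolecules and a separate 3.2 ppm feature, shrinking the residual while blurring the individual differences your regression needs.
2. Plot mean data, components, baseline and residual together. Above all, favour fits whose GABA stays off 3.2 ppm and whose baseline stays flat beneath 3.0 ppm, even with leftover peaks. Spreading probably adds signal, and a rising baseline probably removes it.
3. If possible, add a two-proton Gaussian at 3.0 ppm (14 Hz full width at half maximum), because macromolecules supply about half the peak. Use a stiff baseline, sum the Gaussian with GABA, and recheck both for spreading.
4. Rank-correlate water-referenced values, without tissue correction or bivariate outliers, with grey matter fraction. Grey matter is richer in GABA, making this an indirect accuracy check.
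5. Bootstrap participants and distrust clearly weaker models. Small samples or similar tissue fractions make this inconclusive, so step 2 then decides.
6. Fix that choice and run the behavioural regression.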